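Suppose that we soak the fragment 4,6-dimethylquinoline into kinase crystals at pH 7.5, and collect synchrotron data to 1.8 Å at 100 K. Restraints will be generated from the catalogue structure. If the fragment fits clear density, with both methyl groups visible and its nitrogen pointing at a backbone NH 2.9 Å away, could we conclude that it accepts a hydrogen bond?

This reading assumes that the molecule in the beam is the molecule in the bottle. An energetic probe can undo that assumption when the sample contains a group ready to rearrange. Quinoline N-oxides are an example: their oxygen can pass to an adjacent carbon, probably during irradiation, leaving the nitrogen as an N–H donor. Their connectivity must therefore be read from omit density before deposition.

That reaction needs an oxygen on the nitrogen to begin with. Dimethylquinoline contains only carbon, hydrogen and nitrogen, so there is no oxygen to migrate. Its methyl groups fix the orientation, and the backbone NH is a donor at a suitable distance.

We can assign the hydrogen bond, finish refinement with the catalogue restraints, and deposit the fragment as supplied.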